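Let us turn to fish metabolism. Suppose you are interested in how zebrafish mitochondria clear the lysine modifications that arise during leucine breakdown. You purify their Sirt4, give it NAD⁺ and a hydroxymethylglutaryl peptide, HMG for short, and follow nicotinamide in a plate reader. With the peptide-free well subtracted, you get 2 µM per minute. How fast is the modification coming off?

Multiply that rate by the fraction of nicotinamide release that actually yields product. To find it, measure deacylated peptide by LC-MS and divide by the blank-corrected nicotinamide from the same interval. Why bother? HMG peptide, although a good substrate, also makes Sirt4 split NAD⁺ without finishing the job, and your peptide-free well never sees that happen. Acetyl peptide gives about one for one, but here you should expect roughly 40%, or 0.8 µM per minute. That percentage is thinly supported, so treat it as a placeholder until you have checked your fish enzyme.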